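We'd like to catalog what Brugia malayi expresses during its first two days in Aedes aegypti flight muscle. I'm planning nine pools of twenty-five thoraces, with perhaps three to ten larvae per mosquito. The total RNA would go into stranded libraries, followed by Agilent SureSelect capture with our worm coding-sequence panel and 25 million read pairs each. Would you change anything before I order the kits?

I would add poly(A) selection beads to the order. Coding baits still let a lot of rRNA through from total RNA, so your current route needs about two to six times the sequencing and may leave faint genes out of the catalog.

Not every lab gets the same results, so start with a shallow total RNA capture of your sparsest pool. Align it to Aedes and Brugia together, leave multimappers in so you can see the rRNA, and count coding reads only in genes clear of rRNA loci.

Multiply 25 million by the worm-mapped fraction and then by the coding fraction. If that gives the counts you need, keep your plan.

If rRNA leaves you short, select poly(A) RNA from 1,000 ng of that extract and hybridize 200 ng of the resulting library for 24 hours at 65 °C. If that is also poor, examine larval load, baits and annotation. If it does better, as you should expect, make all nine libraries from selected RNA.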